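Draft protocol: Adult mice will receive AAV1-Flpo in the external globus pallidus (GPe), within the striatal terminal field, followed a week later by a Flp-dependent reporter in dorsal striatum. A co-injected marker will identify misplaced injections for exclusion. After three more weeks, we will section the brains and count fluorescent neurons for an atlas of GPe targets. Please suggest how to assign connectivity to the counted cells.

Comments: Missing so small a nucleus is the obvious hazard, but your marker and exclusion rule cover it. The harder matter is that source and target exchange axons. A signal with two possible paths carries no record of which it took, and the thicker path needn't contribute more. Their shares can be estimated only where they predict different patterns.

Here AAV1 could cross GPe synapses or enter striatal terminals. Presuming that the abundant terminals win could make you discard real targets. In rats, 7 × 10^12 vg/mL appears to label mostly recipients, for no established reason. Results vary among labs, and in your mice this is only a possibility. Test it by comparing distributions:

1. Label GPe axons in separate mice, confirming VGAT rather than VGluT1 or VGluT2 in the boutons. Rat boutons favor matrix over striosomes about fivefold, but measure yours.
2. In another group, inject 5% FluoroGold at the same site, using mouse coordinates, at least four days before perfusion.
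3. Stain for mu-opioid receptor. Within the reporter's spread, pair striosomes with equal areas of neighboring matrix, and calculate matrix/(matrix + striosome) per mouse in every group.
4. If the two references match each other, find another distinguishing feature, because this one is uninformative.
5. If they differ, list the cells as putative GPe recipients only when their distribution shifts strongly away from FluoroGold's and toward the boutons'.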